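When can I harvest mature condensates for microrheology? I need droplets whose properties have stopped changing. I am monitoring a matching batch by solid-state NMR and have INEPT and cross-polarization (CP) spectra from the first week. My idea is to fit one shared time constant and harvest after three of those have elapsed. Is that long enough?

**Best answer:** CP comes from rigid protein, which can appear within hours, whereas INEPT depends on both the quantity of mobile protein and its motion. Over weeks, that protein probably tumbles faster, so INEPT can intensify and sharpen despite the solid, even after CP stops growing.

A shared time constant could therefore have you harvesting too early. Fit separate curves, allowing INEPT to rebound, and wait until its linewidths and both areas settle, given roughly 10% intensity scatter between sessions. Not every lab sees this, so verify it with later spectra of your batch.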